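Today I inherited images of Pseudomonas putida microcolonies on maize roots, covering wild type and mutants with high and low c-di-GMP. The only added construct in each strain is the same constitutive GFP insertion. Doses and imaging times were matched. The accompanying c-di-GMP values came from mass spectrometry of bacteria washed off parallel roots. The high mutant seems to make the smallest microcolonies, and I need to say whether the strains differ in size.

I will outline the microcolonies in GFP using one rule for all strains, then compare areas and counts per plant, keeping the zeros. Small clusters in a high mutant would worry me if the cells expressed a c-di-GMP-responsive reporter, because the strongest inducer could have its aggregation disrupted. I would then need separate plants with plainly labeled bacteria. But these bacteria already have just a plain label, and the messenger was measured chemically. I can use the existing images and report the ranking they support, with its uncertainty.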